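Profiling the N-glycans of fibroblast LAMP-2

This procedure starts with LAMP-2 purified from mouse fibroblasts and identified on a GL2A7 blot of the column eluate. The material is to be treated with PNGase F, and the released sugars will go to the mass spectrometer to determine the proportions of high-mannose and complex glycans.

1. Confirm what is being detected. GL2A7 loses its signal on fibroblast westerns after PNGase F, with results varying by lab, so such blots need checking against a mock and LAMP-1. Here the antibody is used before digestion, and the readout needs only the sugars.
2. Denature the protein in a buffer compatible with your cleanup, so the enzyme can reach its sites.
3. Perform the standard PNGase F digest, since no antibody has to recognize the product. Clean up the freed glycans and submit them as usual.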